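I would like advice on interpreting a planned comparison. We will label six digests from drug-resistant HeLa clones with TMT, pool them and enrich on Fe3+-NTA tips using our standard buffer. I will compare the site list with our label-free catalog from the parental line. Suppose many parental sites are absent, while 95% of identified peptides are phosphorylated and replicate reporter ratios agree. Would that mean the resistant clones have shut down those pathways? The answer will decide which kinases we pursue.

Phosphopeptides carrying TMT can pass through Fe3+-NTA unretained, probably because the tag weakens retention. Your missing sites could therefore be present in the clones and lost at the tip. The 95% figure describes only what eluted, and ratios can agree because pooled channels are lost together. Recovery from the label-free catalog cannot be assumed for this pool.

Settle recovery before interpreting any absence.

1. Split a spare parental digest. Label one half, and take the other through the same procedure without TMT.
2. Load equal amounts of each half in your standard buffer and in 0.5% acetic acid, the first alternative to try. For the latter, desalt the sample and equilibrate the tip with 0.5% (v/v) acetic acid at pH 3.0.
3. Wash the milder-load tips with 1% trifluoroacetic acid in 80% acetonitrile, then with 0.5% acetic acid. Elute with 200 mM ammonium dihydrogen phosphate and desalt.
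4. Re-enrich the flow-throughs and washes from every tip. Divide the recaptured phosphopeptide signal by the sum of recaptured and first-eluate signals. Compare these fractions, since labeling itself alters intensities and identification counts.
5. Read the pattern. Extra loss confined to the labeled half implicates the tag or its by-products. Equal losses point to buffer, handling or capacity.
6. Measure absolute recovery by comparing labeled standards added before and after enrichment, since re-enrichment misses peptides that never bind.

Keep your standard buffer if it loses little labeled material. Change to the milder load if it loses less with acceptable specificity, and calculate input from the labeled recovery.

Then include parental samples in the same TMT pool as the clones, so that both undergo the same enrichment. Treat sites missing from every channel as unmeasured, and choose kinases from sites that are measured in the parental channels and reproducibly lower in the resistant ones.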